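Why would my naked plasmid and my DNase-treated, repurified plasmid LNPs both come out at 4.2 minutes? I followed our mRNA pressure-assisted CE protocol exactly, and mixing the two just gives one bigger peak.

Most likely the mRNA method isn't separating them, so one bigger peak doesn't mean your encapsulation failed. I'd check these in order:

1. At positive voltage with pressure, plasmid can run with intact DNA particles even though free mRNA resolves. The particles also take up dye and have a mobility close to DNA's. Suppress electroosmotic flow with a dynamic neutral coating or a neutral-coated capillary, and reverse the polarity, starting near −10 kV with 0.6 psi forward pressure for a 40 cm, 50 µm capillary. Free plasmid should arrive well ahead, but this may vary with formulation, so confirm it with a spike.

2. Pressure may be carrying both past the detector before they can separate. On the original method, inject a neutral marker your detector can see, and check that the current is normal. If the marker also arrives near 4.2 minutes, confirm that voltage is applied, then try half and a quarter of the pressure, with a shorter injection and longer run.

3. The particles may be releasing their DNA, making both peaks naked plasmid. Check for SDS or Triton in the protocol, and compare PicoGreen signal with and without detergent after dilution in running buffer. Intact particles should give a large increase. If they don't, use a gentler, detergent-free buffer.

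Use your mixture as the resolution test, making sure the DNase is gone or stopped with EDTA. If it still won't split, check the zeta potential in running buffer and try a lower pH, around 6 to 6.5, to make the ionisable lipid more positive, watching for wall sticking. Measure encapsulation by PicoGreen meanwhile.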